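A fly physiologist would assume that the longer fat export is blocked, the more fat the gut holds. Yet I read that droplets pile up within hours of inhibiting the trafficking protein dynamin and dwindle by the next day, possibly because uptake fails too.

Drug formulators have the inverse problem. During simulated digestion of certain oils, drug in the watery phase drops sharply and then rebounds, perhaps because early products briefly exceed what the medium can dissolve. Whether peak or trough, the excursion has faded by the final sample.

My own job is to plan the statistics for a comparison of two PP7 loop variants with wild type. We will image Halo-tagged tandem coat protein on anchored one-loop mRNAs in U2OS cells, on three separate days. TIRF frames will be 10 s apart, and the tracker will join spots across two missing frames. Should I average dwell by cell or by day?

Either average would rest on guesses about unobserved stretches, where a quick change can reverse without trace. A visit between frames is my droplet peak, and a vacancy between visits is my drug trough. The tracker would erase even the vacancies that I caught. I'd overestimate dwell and might mistake frequent rebinding for a tighter grip.

Wild-type visits average about 3.6 s in these cells, despite nanomolar affinity, and recur on the same RNA. Nobody knows why they're so short. Since they have no common start, I need fast frames throughout: 100 ms exposures every 0.3 s, faster for weaker loops, with about 1 nM ligand. I'll minimise gap joining and check that laser power barely affects dwell. Then I'll fit on-times for each day and compare variants across days.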